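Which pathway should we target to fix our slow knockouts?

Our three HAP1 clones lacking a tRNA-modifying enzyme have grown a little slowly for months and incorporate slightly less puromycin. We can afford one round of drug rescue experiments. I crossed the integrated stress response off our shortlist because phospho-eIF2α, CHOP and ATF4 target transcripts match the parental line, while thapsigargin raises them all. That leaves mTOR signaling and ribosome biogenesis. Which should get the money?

Most people would prune the shortlist with those markers, but they cannot exclude chronic, mild activation of the integrated stress response (ISR). Adaptation may flatten all three while ATF4 translation stays elevated. Thapsigargin shows only that you can detect a large response.

Before spending the money, transduce parental cells and each clone, at below 50%, with a red fluorescent protein behind ATF4's two upstream open reading frames. Include GFP under a separate copy of the same promoter, and sort all lines identically. Give vehicle or 500 nM ISRIB for 24 hours, titrating for HAP1, and record at least 5,000 single cells by flow cytometry on four days.

Calculate red/GFP per cell, then divide each sample's median by that day's vehicle-treated parental median. The ISR is active if this value reproducibly exceeds 1 across clones and both ISRIB and enzyme re-expression bring it toward parental levels. Evidence for this assay is limited, so check that falling GFP does not explain the increase.

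Then measure growth during about a week of ISRIB, because an active ISR need not be what slows your cells.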